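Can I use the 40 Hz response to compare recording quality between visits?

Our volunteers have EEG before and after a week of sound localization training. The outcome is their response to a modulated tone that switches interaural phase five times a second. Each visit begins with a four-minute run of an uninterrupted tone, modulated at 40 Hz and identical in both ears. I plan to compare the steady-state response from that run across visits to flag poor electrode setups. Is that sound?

Yes, go ahead. This kind of check can mislead when the envelope response is measured during periodic interaural switching. With five switches a second, the eighth harmonic of the switching response would sit at 40 Hz and could raise the reading. That is the reason to prefer modulation near 80 Hz when comparing switching and control trials.

Your check comes from the opening run, however, in which both ears receive the same uninterrupted tone. Nothing evokes a switching response during those minutes, so there is no harmonic to add.

Use the same sound level, montage and artifact threshold at both visits. Divide the run into two-second epochs, discard the contaminated ones, and average the complex spectra. Read the magnitude at 40 Hz, and estimate noise from several bins on either side. Compare amplitude, noise and the fraction of rejected epochs within each volunteer, using limits chosen beforehand.

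Keep alertness similar too, since drowsiness reduces the 40 Hz response. If a visit stands out, review its impedances and earphone placement as you normally would.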